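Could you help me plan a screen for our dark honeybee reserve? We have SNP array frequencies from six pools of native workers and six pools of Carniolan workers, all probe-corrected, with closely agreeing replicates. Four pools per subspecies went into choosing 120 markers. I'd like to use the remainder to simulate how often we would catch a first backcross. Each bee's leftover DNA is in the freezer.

Start with that freezer. Pooling can exaggerate divergence, possibly by missing rare alleles, and your remaining pools share the problem.

Type some pools' bees individually, ideally ones unused in calibration. Against one comparison population, pooled minus individual panel Fst gives your inflation.

Before simulating, change 0 and 1 to 0.025 and 0.975. Redraw each frequency f from Beta(kf, k(1 − f)), with k = 200, accepting the first value nearer the other subspecies. Reduce k until Fst falls by at least your inflation. This heuristic is lightly tested, so treat the resulting power as a cautious estimate.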